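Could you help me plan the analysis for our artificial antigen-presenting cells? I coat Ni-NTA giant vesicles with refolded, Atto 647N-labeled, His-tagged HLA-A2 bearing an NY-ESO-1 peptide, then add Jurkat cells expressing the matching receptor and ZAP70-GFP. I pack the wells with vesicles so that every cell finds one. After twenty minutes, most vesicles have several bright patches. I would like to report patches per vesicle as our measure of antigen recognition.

That count could be high without any cells. HLA prepared like yours can bind itself across touching vesicles, and crowded wells encourage such contacts. Here is what I would do.

1. Start with a cell-free well at your usual loading, plus a CD58-only negative control. Using background-subtracted means, divide each vesicle junction's intensity by the summed intensities of its two free membranes. Values above 1, with a lipid dye near 1, indicate self-binding. Do this for three preparations or more, since the effect has been described by just one laboratory and your batch may differ.

2. Dilute the vesicles until most lie apart, and record any patches before the cells go in.

3. Replace the patch count with enrichment at identified cell–vesicle contacts. Divide by that single vesicle's free-membrane intensity, leaving out its junctions with neighbors.

4. Compare a weaker peptide on HLA-A2 at matched loading. True recognition should give less enrichment and less ZAP70 recruitment with that peptide.

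If the last test works, keep the batch even if it sticks to itself.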